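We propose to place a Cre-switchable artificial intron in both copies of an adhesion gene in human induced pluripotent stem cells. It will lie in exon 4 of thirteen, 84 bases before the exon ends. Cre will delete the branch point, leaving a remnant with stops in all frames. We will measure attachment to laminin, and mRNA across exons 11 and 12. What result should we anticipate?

Review: Your switch assumes that a damaged intron will simply stay in the message. Yet its starting signal remains intact, and splicing that cannot finish at the intended place can finish at a later one.

The later place here is exon 5. Joining the cassette's donor to it would delete all the stops plus 28 codons, leaving the frame open. You could see plentiful mRNA and normal attachment after Cre, and mistakenly call the gene dispensable.

I can't promise either outcome. In mouse, this shortcut can claim a minority of transcripts before Cre and nearly all after, but results with artificial introns in human cells vary.

Please move the insertion so that the downstream portion's length is not a multiple of three and its loss brings an early stop. Add qPCR across that portion's junction with exon 5 in parental, unrecombined and recombined cells. If skipping occurs, this should read lower, relative to parental cells, than your distant assay. Confirm it by sequencing RT-PCR products running from exon 3 into several later exons.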